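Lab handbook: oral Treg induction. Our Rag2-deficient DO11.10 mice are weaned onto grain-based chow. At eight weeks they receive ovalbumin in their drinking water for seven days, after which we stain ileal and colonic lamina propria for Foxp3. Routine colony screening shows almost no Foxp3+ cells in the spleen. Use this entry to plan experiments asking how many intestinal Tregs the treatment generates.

The screen samples spleen, but the readout is gut. Without any ovalbumin, intestinal Foxp3+ percentages can exceed wild type, despite essentially no thymic Tregs. Laboratories report mixed results, so check our colony.

1. Stain untreated ileum, colon, spleen and thymus alongside wild type, because each tissue needs its own baseline.
2. Start some litters on purified casein diet before weaning, because this lowers the background without removing it. Give every treated group an ovalbumin-free control on the same diet.
3. Record absolute counts, because a large percentage may represent few cells.
4. Judge origin from the thymus itself, because background cells can resemble thymic Tregs by Helios, Neuropilin-1 and DNA demethylation.
5. Before calling unexpected cells an artifact, check for the transgenic receptor with KJ1-26, absence from thymus and reduction on purified diet. Together these support a real population.
6. To demonstrate new conversion, transfer sorted naive Foxp3-negative cells into congenically marked hosts before feeding, because existing Tregs could otherwise simply expand.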